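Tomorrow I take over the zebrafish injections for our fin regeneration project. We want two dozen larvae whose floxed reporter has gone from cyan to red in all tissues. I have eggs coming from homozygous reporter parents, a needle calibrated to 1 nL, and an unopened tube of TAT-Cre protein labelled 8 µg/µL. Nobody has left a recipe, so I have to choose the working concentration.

My habitual 100 pg comes from mRNA, which keeps making enzyme. Protein gets no such resupply, and that amount would do nothing visible. I need about 1 ng in each zygote, so I will mix one part stock with seven parts cold ultrapure water and inject 1 nL of this 1 µg/µL solution into the cell. Roughly two thirds should end up healthy and wholly red, so I will inject fifty. Even halving the dose gives mostly mosaics, while clear toxicity is expected nearer 10 ng, so I would rather stray towards 2 ng.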